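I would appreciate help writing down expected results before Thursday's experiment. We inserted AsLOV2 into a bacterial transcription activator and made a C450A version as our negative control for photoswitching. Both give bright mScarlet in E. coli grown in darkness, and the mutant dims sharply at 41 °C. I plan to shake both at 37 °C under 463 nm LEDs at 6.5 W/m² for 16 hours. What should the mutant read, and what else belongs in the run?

Write down low mScarlet for the illuminated mutant. It is natural to expect no change once the adduct-forming cysteine is gone, but C450A can switch strongly during a night of modest blue light. Flavin photoreduction is the likely, though unconfirmed, explanation. Rely on the mutation only for short exposures such as sampling.

1. Work out your exposure. Multiplying 6.5 W/m² by 57,600 seconds gives about 375 kJ/m², enough to expect switching even with aeration. Since heat and light both favor the off state, pencil in roughly tenfold repression or more. That size is inferred from thermal behavior, and your activator may differ.
2. Split each starter among 37 °C dark, 37 °C lit and 41 °C dark conditions. Keep the dark cultures covered throughout, as stray light could erode your reference signal.
3. Add the activator without an insert and a strain lacking the activator to every condition. They show nonspecific effects and background, respectively.
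4. Put a probe in an illuminated culture. A few degrees of LED heating could lower output by itself, so adjust the incubator until the liquid is at 37 °C.
5. Normalize mScarlet to OD600, and divide the 37 °C dark value by each treated value. Look for the mutant falling toward background while the insert-free strain stays bright. That pattern would not mean that your mutagenesis failed.
6. Vary illumination time while keeping total growth time fixed. Call C450A a negative control only for schedules under which it matches its dark partner.

If you need an unresponsive construct for all 16 hours, try adding G528A/N538E, but validate it, since a weaker light response may remain. For Thursday, use the insert-free activator as your negative control for photoswitching.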